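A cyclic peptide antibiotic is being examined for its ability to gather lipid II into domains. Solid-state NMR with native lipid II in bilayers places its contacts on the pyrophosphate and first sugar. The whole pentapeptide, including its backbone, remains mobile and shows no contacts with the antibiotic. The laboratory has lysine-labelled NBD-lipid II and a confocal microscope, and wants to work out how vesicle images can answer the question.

Begin with the source of the signal. At fixed settings, local brightness roughly follows the amount of probe per unit of membrane area. Freely diffusing probe gives a smooth rim, whereas probe gathered into sufficiently large domains gives bright patches.

The image reports only on labelled molecules, so they must behave like native lipid II. That condition can fail when a ligand engages the pentapeptide and the dye sits on its lysine. Where stem involvement is possible, the dye belongs at the far end of the tail. Here, however, the measurements were made in bilayers and show that the entire stem is free, backbone included. The lysine probe is appropriate, and the ordinary procedure follows.

1. Patches must stand out against a dilute background, so electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose.
2. The vesicles must settle intact, so add them to antibiotic in 300 mM glucose on BSA-coated slides. The sugars balance osmotically, the denser sucrose makes the vesicles sink, and BSA limits rupture on the glass.
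3. Any redistribution must be attributable to the antibiotic, so excite at 488 nm and image untreated vesicles identically. Read patches found only after treatment as lipid II clustering.
4. Clustering depends on concentration, so titrate the antibiotic and see whether it begins near the minimum inhibitory concentration.
5. Charge and calcium can change how a ligand assembles, so repeat in 1:1 DOPC/DOPG with and without 1 mM calcium before drawing physiological conclusions.
6. The dye tracks the lipid, so a further claim that the antibiotic itself assembles needs separate evidence. For that claim, use atomic force microscopy on supported bilayers with and without 1 mol% native lipid II.

The probe already in hand can thus answer the clustering question, although patches alone will not establish how the antibiotic kills.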